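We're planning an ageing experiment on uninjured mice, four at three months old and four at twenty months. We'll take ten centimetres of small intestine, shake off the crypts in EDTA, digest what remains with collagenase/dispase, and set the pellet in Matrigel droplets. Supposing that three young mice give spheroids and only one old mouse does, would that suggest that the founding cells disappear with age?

Your readout is all or nothing for each animal, and it depends on newly freed cells starting up while suspended in a matrix. When a culture method only occasionally gets cells going, chance successes can cluster in one group and resemble an effect. The missing stimulus may be spreading on a surface, which could mimic injury, but that hasn't been proved.

With adult wall digests in droplets, expect roughly two mice in three to give nothing, regardless of any ageing effect. Three against one could easily arise by luck, and you would be reporting lost cells in animals that may well still have them.

These cells should attach first and be covered afterwards, which normally makes most or all mice productive. For both ages, coat 24-well plates with 150–200 µL Matrigel and let it set. Add equal cell numbers in about 250 µL liquid EGF/Noggin/R-spondin medium, incubate for an hour at 37°C, remove the liquid gently, and top with 100–150 µL gel. Pilot this on a few mice, then compare spheroid counts per animal at around six days.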